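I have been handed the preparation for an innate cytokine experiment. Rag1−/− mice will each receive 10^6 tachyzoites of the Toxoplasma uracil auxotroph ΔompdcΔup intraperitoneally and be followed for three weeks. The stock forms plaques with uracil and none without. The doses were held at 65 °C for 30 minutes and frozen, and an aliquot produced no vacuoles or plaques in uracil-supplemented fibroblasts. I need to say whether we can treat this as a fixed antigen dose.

I will treat it as a fixed dose and keep the three-week schedule.

The strain and host did make me pause. A live auxotroph can fail to plaque without uracil and still divide slowly on trace amounts, with no reversion at all. This strain needs very little, and a large live dose can kill mice that have no mature T or B cells. For a live inoculum, I would want to know the lowest uracil concentration that supports division, compared with a strain these mice tolerate.

Our doses, however, have been heated enough to kill tachyzoites, and nothing grew afterward even with uracil supplied. Nutrient rescue requires a living parasite. Whatever uracil the mouse provides cannot increase this dose, so a concentration series would not change my decision.

That leaves the ordinary preparation. I will match the tubes to the batch record, mix well so that each animal receives the same amount, and include vehicle controls. We will collect serum at the planned times, monitor welfare as usual, and report the dose as heat-killed tachyzoite equivalents.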